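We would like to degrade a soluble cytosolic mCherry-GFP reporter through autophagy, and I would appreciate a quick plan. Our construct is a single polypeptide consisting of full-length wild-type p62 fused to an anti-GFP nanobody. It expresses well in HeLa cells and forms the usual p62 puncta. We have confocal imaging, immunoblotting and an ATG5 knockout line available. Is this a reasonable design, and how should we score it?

Yes, go ahead. Soluble cargo becomes a concern when a degrader recruits p62 through a binder that breaks up its oligomers, which can happen even at the distant UBA domain. Your nanobody binds GFP, and p62 is attached by direct fusion, so no such binder is involved. Express the construct with the reporter, then score red-only puncta and reporter loss against a nanobody-only control. Repeat with bafilomycin A1 and in your ATG5 knockout. Both should suppress the response if the reporter is being cleared by autophagy.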